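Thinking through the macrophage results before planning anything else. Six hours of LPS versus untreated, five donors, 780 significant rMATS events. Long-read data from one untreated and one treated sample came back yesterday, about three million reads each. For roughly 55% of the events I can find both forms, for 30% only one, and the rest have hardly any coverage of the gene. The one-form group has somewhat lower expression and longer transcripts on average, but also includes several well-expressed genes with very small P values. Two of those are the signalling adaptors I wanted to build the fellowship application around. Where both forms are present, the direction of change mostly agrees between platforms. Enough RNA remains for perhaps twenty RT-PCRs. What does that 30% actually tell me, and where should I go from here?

On its own, the 30% tells me mostly about the limits of the long-read run. It isn't a false discovery rate. Three million reads is shallow, and lower expression and longer transcripts are just what I'd expect from undersampling and truncated reads. The agreement in direction where both forms appear is reassuring.

The well-expressed genes need a closer look, starting with the two adaptors. I'll count reads that actually span each event, in the condition where the missing form should be commonest, and compare that with its short-read frequency. A form at 5% is missed about a third of the time with 20 spanning reads, whereas a form at 20% should essentially never be missed with 50. Few spanning reads would make the result uninformative.

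If coverage is ample, I'll check the raw alignments in IGV, since isoform collapsing can discard minor forms and aligners can miss short exons. Next comes whether that donor shows the event in the short reads.

The missing form may also be absent from these macrophages. rMATS builds events from the annotation, so an unexpressed isoform can yield a significant call, probably by borrowing reads from expressed ones. Before any PCR, I'll pool both conditions and look for split reads across every junction of both forms, since summed inclusion counts can hide an empty junction. I'll also rerun the same alignments with only isoforms supported by either platform, pruning gently. Calls that vanish need scrutiny, though some will be real.

Other rMATS artefacts come from paralogues, an alternative first exon or unspliced RNA in an LPS-induced gene. Tiny P values exclude none of these problems, so I want an inclusion change of at least 10 percentage points, clean junction reads and consistency in four or five donors.

Twenty reactions would cover both adaptors in all five donor pairs, but leave nothing for controls. If RNA is the limit, I should convert it to cDNA, keeping a little for no-RT controls, since one 20 µL reaction supplies ten or more PCRs. I'll optimise flanking primers on spare macrophage cDNA and sequence the bands. If twenty really is the ceiling, I'll use four pairs per adaptor and four controls.

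A consistent shift by RT-PCR would justify building the fellowship on either adaptor. If only one form amplifies, I'll try a junction-specific primer before switching to the best candidates supported by both platforms. Until then, the aims shouldn't depend on those two genes.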